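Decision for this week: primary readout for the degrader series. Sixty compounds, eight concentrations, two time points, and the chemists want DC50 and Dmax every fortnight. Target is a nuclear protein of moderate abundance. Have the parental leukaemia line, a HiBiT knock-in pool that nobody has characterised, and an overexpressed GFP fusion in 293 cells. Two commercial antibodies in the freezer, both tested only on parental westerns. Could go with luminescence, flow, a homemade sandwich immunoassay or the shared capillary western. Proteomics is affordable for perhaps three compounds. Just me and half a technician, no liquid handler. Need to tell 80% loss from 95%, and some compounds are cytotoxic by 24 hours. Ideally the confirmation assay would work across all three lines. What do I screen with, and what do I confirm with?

Screen with lytic HiBiT and confirm by capillary western. HiBiT has the range to separate 20% remaining from 5% at endogenous expression. Overexpressed GFP can distort DC50 and Dmax, and a sandwich assay needs too much development.

- Characterise the pool first. Look for one correctly sized band on a HiBiT blot, signal ideally 100 times parental background, and degradation matching the parental protein. Clone if it's weak or drifting, and freeze plenty of vials. Use GFP flow only as a stopgap for ranking.
- Duplicates come to 1,920 wells, or about eight 384-well plates with controls, manageable with an electronic multichannel. Start at 5,000 to 10,000 cells per well and 0.1% DMSO, with parental blanks and a reference degrader on every plate.
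- Read at about 6 and 24 hours, ranking on the earlier point. Multiplex CellTiter-Fluor before lysis and flag viability below 80%. Report observed Dmax, and exclude hook-effect points from fits.
- Validate both antibodies by knockdown or knockout, and check that they recognise both fusions, since tags can block terminal epitopes. The better one can then cover all three lines.

Confirm five or so compounds per round, normalised to total protein, with a lysate dilution series down to 5% to prove you can measure that low. Save proteomics for selectivity of three leads at the early time point.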